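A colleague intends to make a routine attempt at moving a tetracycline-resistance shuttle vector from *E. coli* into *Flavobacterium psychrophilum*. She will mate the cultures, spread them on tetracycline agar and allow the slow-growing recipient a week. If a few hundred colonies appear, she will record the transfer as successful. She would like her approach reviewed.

Those colonies would not demonstrate transfer. On tetracycline, this species can produce hundreds of false positives within a week, even from a donor with no plasmid. That is established for one strain pairing on TYES, so she should regard her own counts as unverified.

One cloning step largely prevents the background. She should exchange the tetracycline marker for a gentamicin marker and select on TYES with 10 µg/mL gentamicin at 18°C, alongside an equally dense plasmid-free mating that should stay blank. She should then pick colonies at about 3–4 days and confirm them by plasmid extraction.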